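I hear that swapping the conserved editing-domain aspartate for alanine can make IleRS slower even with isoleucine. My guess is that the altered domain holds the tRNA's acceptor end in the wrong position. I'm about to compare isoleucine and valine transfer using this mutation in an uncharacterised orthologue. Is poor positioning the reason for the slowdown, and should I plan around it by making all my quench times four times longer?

Positioning is possible, but nobody has established the cause. Binding or chemistry could also account for slower apparent transfer.

The slowing itself is real. Steady-state isoleucine charging falls three- to fourfold in the yeast cytosolic enzyme and a eukaryote-like bacterial one, and the latter also transfers about 3.5-fold more slowly. The E. coli mutant reportedly loses turnover while retaining normal transfer, however, so don't pick a multiplier in advance.

Preform the isoleucyl adenylate on your wild type and mutant, then react each with limiting labelled tRNA from one batch and fit single exponentials. Repeat with the mutant doubled, and increase it again if it gets faster.

If the rates match, keep your quench times and count active sites by titration before reading anything into lower turnover. If a gap survives saturation, extend the times, trying the measured rate ratio as your first multiplier.

Neither outcome requires knowing the mechanism. Do the isoleucine comparison first, then measure valine in the mutant against that same mutant's isoleucine rate.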